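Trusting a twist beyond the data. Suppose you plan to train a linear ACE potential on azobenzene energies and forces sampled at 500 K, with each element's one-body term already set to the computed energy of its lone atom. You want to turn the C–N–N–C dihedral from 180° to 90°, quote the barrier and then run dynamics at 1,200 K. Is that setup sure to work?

No, although it is the right setup. With the mean training energy as its reference, ACE predicts an unphysical fall in energy beyond the sampled angles. Your choice keeps the curve sensible much further, but somewhat overestimates DFT, so it doesn't guarantee a barrier height. Hot trajectories can also still fall into holes in the surface.

Keep the isolated-atom terms despite the slightly higher test error, and fit forces together with uncentered energies. Check about ten DFT points along the twist, add training data wherever the fit fails, and rescan. Take the barrier from DFT, and test the hot dynamics separately.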